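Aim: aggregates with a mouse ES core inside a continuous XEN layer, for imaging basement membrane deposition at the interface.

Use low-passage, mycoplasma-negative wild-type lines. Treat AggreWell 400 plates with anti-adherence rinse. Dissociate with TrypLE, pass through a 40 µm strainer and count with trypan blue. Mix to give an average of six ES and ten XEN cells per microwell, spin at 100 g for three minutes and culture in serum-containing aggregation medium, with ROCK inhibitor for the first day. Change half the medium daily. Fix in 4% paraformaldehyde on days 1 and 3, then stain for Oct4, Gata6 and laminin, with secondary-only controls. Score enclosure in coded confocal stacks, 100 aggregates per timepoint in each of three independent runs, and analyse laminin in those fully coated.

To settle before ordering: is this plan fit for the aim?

We are relying on two mixed cell types to sort themselves, so the first question is which ends up outside. ES cells cohere strongly through E-cadherin, while XEN cells cohere more weakly and readily spread over them. That favours the arrangement we want. ROCK inhibition could soften the tension differences that help sorting, but it is present only for the first day, adhesion differences remain, and there are two further days for rearrangement.

Are there enough cells to make a coat? Six ES cells form a tiny core, and ten flattened XEN cells could plausibly cover it. Random loading will give roughly four to eight ES cells in a typical well, and faster ES growth may leave some cores partly exposed by day 3. That reduces yield, but we score enclosure and analyse only fully coated aggregates, so we do not need every well to succeed.

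Identity is a subtler risk. ES aggregates in serum can produce their own Gata6-positive endoderm, which these stains would not distinguish from XEN. However, a substantial ES-derived coat generally takes several days and larger aggregates to form. Here we supply XEN in excess from the outset, and the day 1 sample shows whether they take the outer position before much differentiation is likely. A few ES-derived cells joining later would not defeat the aim.

Finally, XEN cells contain plenty of laminin, so cytoplasmic staining could be mistaken for deposition. Confocal sections should let us distinguish that from a sheet against the Oct4-positive core, and aggregates this small pose little problem for antibody penetration. Serum medium without added Matrigel also avoids supplying a ready-made laminin coat, while secondary-only controls reveal background.

On balance, we should order the materials and go ahead as planned. I am fairly confident the arrangement will form and allow imaging of the interface. The main remaining risk is a modest yield of complete coats, which the scoring already measures.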